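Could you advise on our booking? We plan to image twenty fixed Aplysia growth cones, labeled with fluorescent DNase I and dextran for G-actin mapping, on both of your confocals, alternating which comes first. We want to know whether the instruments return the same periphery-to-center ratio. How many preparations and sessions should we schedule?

Your stain sums several kinds of binding, and that inflates the answer whenever the sum is read as a single component. DNase I marks filament pointed ends and mitochondria besides monomer. This residual is greatest centrally in these cones and probably makes peripheral enrichment look too small, so measuring the true gradient would call for sister cells extracted before fixation.

You, though, are asking whether two instruments agree about the very same cones. Whatever holds the dye, both microscopes see the same specimen, and the extra binding can't make matched instruments disagree.

One ordinary preparation will do. Book consecutive sessions, record the stage positions, use identical region outlines, and compare the paired ratios.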